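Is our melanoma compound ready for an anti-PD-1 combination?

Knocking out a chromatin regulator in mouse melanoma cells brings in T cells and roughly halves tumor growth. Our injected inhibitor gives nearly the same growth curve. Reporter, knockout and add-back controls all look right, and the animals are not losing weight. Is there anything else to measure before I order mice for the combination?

Yes, measure the immune response. Injection exposes leukocytes too, so a compound can pass your controls yet work differently. Acriflavine can halve tumor leukocytes and work without T and B cells, although deleting its target, Ago2, raises infiltration and needs those cells. Findings vary between labs, so check yours.

Count CD45+ cells per milligram after about five days of treatment. Then compare drug with vehicle, and knockout with wild type, in normal and Rag2-deficient mice. If infiltration moves in opposite directions, or only the knockout loses its benefit in deficient mice, try another compound before combining.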